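When does a count of one mean several? Candida yeast lacking the wall-cutting enzyme Cht3 stay attached after dividing in rich broth. A cytometer scores each clump once, reporting too few cells, each too bright. On nutrient-poor Winge agar they separate, for unknown reasons.

In DNA cloning, two unrelated fragments can end up in one circle with two copies of the carrier DNA. Short-read assembly merges those copies, so the analyst sees one long insert where there are two shorter ones. Both methods miss the boundaries inside an object.

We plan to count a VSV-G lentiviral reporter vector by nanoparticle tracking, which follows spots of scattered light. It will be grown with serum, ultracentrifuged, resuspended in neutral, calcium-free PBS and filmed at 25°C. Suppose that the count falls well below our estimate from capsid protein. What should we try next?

Tracking also awards one count to whatever moves as one piece. If the pieces have several members, their number comes out low and their size high. A spot corresponds to the yeast clump, and a virion to the cell, so we might blame poor production for vector that is actually in the tube.

The suspicion comes from dynamic light scattering (DLS). With little serum per virion, this vector self-aggregates even in neutral, calcium-free buffer, giving a peak near 400-500 nm instead of 100-150 nm. Unlike the joined DNA, it can be separated by changing the solution, although simple dilution fails.

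Next, therefore, take aliquots to a DLS instrument. Titrate serum up to 10% at several vector dilutions, keeping the pH below 7.4, and measure matching virus-free blanks. If clusters are responsible, the large peak should recede as serum per virion rises. Serum scatters light too, so confirm that the treated sample keeps its signal through a 0.2 µm filter before attempting another blank-corrected count.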